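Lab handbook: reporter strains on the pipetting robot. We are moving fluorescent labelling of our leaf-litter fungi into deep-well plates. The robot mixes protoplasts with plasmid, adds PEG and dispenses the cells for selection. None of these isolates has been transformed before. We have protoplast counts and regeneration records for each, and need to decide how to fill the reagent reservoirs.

1. Cross mannitol, sorbitol and sucrose, in both STC (sugar, Tris, calcium) and PEG solutions, with 20%, 40% and 60% PEG4000 in triplicate. Getting either factor wrong can abolish transformation.
2. Keep protoplasts, DNA and plating medium constant, and choose by transformant count, because the best regeneration sugar may nearly fail.
3. Include 200 g/L mannitol with 40% PEG. In Ilyonectria it can win by tens of times, although evidence is thin and other fungi may differ.
4. Dissolve mannitol warm and inspect reservoirs for crystals, because it is nearly saturated.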